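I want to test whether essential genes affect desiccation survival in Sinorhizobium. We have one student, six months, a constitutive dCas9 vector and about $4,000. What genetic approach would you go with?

I'd use your vector with a small pooled library of mismatched guides. Fully active guides against essential genes would eliminate many of those strains before you dried them, whereas single mismatches give a range of partial knockdowns.

1. Spend the first six weeks testing matched and mismatched guides against three or four essential genes, and finding drying conditions that give roughly 10 to 30% survival.
2. Choose about 300 essential genes from published Sinorhizobium Tn-seq data. Design two spacers per gene pairing with the coding strand, each with one matched and four mismatched versions, plus 200 non-targeting controls. For very dosage-sensitive genes, such as ribosomal genes, add a few template-strand guides and score them separately, since their mild repression can give a phenotype without eliminating the strain. They may be too weak in Sinorhizobium, so check for a modest growth cost in your pilot.
3. Clone and conjugate by month three, aiming for 100 transconjugants per guide and freezing with minimal outgrowth.
4. Screen four replicates, sampling before drying and after recovery, alongside an undried control with matched outgrowth. Keep at least 500 surviving cells per guide.
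5. Reserve two months to validate about ten hits individually by viable counts.

Allow roughly $1,000 for oligos, $1,200 for sequencing and the remainder for cloning and validation. Slow growth can itself improve survival, so dry cultures at the same growth phase and look for genes that depart from the overall trend of survival against growth.

If conjugation is too inefficient, test 20 to 30 genes individually. I'd only build an inducible system if the pilot shows that even weak guides are unstable.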